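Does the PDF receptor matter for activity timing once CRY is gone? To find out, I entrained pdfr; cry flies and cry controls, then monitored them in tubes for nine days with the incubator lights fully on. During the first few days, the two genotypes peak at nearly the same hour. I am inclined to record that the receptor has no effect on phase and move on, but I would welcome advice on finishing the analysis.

Hold off, because agreement under bright lamps says little about dim ones. Visual input persists without CRY, and removing PDF signaling makes phase sensitive to its strength. Receptor double mutants can lag by several hours in dim light and line up with controls in bright light. The controls move too little to warn you.

Measure the light at your tubes, then set up approximately 30, 300 and 1,000 lux, each with around 30 flies per genotype. Hold temperature and entrainment constant. Keep the nine-day recording for period and rhythmicity, but obtain each fly's phase from a cosine fit to day two. These mutants lose their rhythms too soon for a long regression.

For every light level, subtract the control circular mean from the mutant circular mean, add 12, reduce modulo 24, and subtract 12. Resample flies to see whether this gap changes across levels, and confirm it in a second series. If a lag appears only in dim light, report an intensity-dependent effect. Until then, say only that you saw no clear difference at the intensity you used.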